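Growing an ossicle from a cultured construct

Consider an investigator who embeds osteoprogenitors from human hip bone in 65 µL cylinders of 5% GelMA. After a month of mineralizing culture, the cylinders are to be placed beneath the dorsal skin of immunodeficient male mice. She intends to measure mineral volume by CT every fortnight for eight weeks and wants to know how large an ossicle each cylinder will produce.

Left as they are, the cylinders will produce no ossicle. GelMA mineralized by human osteoprogenitors loses its mineral under mouse skin and forms no bone without an added inducer. From the limited observations available, the CT signal remains for roughly three weeks and disappears by roughly five. Her fortnightly scans would therefore trace a decline.

The remedy is BMP-2, which recruits progenitors and differentiates them in tissue that does not otherwise ossify. With it, mineralized volume expands for about two months. The product is hybrid human and mouse bone, containing marrow and enclosed by a host-derived shell.

Preculture serves a separate purpose, which is early visibility. Three initial days in growth medium with 9 mM calcium chloride, 4.2 mM dipotassium phosphate, 100 µg/mL osteopontin and 25 mM HEPES, followed by osteogenic medium, make BMP-2-treated implants detectable within a week. This treatment alone does not preserve the mineral.

The investigator should therefore apply 22.5 µg BMP-2 in 40 µL fibrin glue to each cylinder at implantation, as her starting dose, and measure ossicle size at eight weeks.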